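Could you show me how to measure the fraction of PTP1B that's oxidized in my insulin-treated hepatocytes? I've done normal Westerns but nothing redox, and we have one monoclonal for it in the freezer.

I'd use a block, reduce and tag assay, since oxidized PTP1B doesn't reliably shift on nonreducing gels.

- Treat with 10 to 100 nM insulin for five minutes, alongside untreated and 1 mM peroxide controls.
- Lyse in degassed pH 7 buffer with 1% SDS and 50 mM NEM, leave for 30 minutes, then acetone precipitate.
- Reduce with 10 mM DTT for 30 minutes, desalt, and label with 2 mM 5 kDa PEG-maleimide for an hour.
- Blot and divide shifted by total PTP1B signal. This measures reversible oxidation at any cysteine, and a no-DTT control should show no shift.

PEG can impair transfer or your monoclonal's binding, so check that summed signal matches an untagged aliquot. If it doesn't, use biotin-maleimide and compare streptavidin-bound PTP1B with input.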